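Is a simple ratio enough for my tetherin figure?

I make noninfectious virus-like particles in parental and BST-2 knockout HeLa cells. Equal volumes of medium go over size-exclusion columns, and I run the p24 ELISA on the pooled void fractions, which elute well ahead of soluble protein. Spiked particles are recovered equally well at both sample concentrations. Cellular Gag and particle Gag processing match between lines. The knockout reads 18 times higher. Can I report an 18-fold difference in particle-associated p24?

Yes, you can. The worry with these ratios arises when medium is assayed whole, because free p24 can make up most of the restricted sample's signal and shrink the apparent effect severalfold. Labs differ on how much this happens, so check the pelletable share if you ever assay medium directly.

Your columns have already separated free capsid from particles, and recovery is comparable. Divide the knockout value by the parental value as you intended, and report the 18-fold difference with its uncertainty across replicates. You need no additional spin.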